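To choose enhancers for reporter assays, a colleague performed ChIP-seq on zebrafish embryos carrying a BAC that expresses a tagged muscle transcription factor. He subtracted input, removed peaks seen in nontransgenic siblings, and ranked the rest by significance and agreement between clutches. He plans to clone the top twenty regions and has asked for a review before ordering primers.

Reads from a BAC align to the locus it was copied from, wherever the construct has integrated. If that raises local coverage c-fold in both libraries, subtraction gives c × (ChIP − input), and faint background can pass as binding. The siblings lack the extra DNA, while every transgenic clutch has it, so his ranking could favor exactly these calls. In a small peak set, they may amount to a quarter or so.

Before ordering, he should find the clone's two ends in the assembly and pull every peak between them from the ranking. He should then derive the motif from what remains. A removed peak earns its place back only through independent support, such as a strong match at a well-defined summit, provided that random windows of the same width in the interval seldom match. The others should be recorded as unresolved, since some may be real.

This advice rests on little direct evidence, and the dosage explanation is unproven. He can check his own data by seeing whether the interval has more peaks than equally long flanks, and fewer motif matches per peak than the rest of the genome.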